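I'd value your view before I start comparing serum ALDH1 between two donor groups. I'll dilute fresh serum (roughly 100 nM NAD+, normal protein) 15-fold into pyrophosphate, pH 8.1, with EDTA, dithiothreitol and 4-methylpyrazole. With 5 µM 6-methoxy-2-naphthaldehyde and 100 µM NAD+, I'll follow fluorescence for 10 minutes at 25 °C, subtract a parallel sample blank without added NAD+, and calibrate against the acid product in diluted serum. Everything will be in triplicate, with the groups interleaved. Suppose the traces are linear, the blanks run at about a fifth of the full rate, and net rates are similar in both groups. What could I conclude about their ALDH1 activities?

The full reaction measures ALDH1 plus any fluorescence change that doesn't need added NAD+, and the blank should remove the latter. My first question is whether the serum's own NAD+ could keep ALDH1 running in that blank, so that you subtract some real activity.

Diluting 100 nM by 15 leaves about 7 nM, some 15,000 times less than you add. ALDH1's Km for NAD+ is roughly in the micromolar to tens of micromolar range, so 7 nM would support well under 1% of the full rate. Even if one group had several times more serum NAD+, the effect would be negligible. Your blank, at a fifth of the full rate, must therefore be almost entirely background, and subtracting it is appropriate.

The rest supports a direct reading. The 4-methylpyrazole suppresses alcohol dehydrogenase, which could otherwise act on the aldehyde. Calibrating in diluted serum accounts for protein effects on fluorescence, linear traces indicate steady initial rates, and interleaving spreads any drift across both groups. The net signal is four times the blank, so it is a substantial difference to measure.

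You can conclude that the two groups have similar serum ALDH1 activity under these assay conditions. Average the triplicates for each donor and report the group difference with its confidence interval, which will show how closely they agree.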